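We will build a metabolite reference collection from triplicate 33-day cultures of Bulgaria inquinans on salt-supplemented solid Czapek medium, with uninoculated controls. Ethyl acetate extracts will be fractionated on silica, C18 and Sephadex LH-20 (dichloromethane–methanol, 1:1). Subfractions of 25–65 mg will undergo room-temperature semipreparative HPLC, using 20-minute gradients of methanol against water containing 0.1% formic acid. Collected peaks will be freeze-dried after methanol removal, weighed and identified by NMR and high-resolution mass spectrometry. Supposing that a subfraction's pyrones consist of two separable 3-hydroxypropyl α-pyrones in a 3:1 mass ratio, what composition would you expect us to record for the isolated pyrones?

The expected record is two 3-hydroxypropyl α-pyrones in about a 3:1 mass ratio. They are separable, and such similar compounds should suffer similar losses during collection and drying. Because the peaks are weighed, differences in UV response will not distort the ratio.

One might ask whether formic acid could join two of the alcohol side chains into an ether, creating a dimer that would be catalogued as a fungal product. Condensing unactivated primary alcohols generally requires strong acid, heat and dehydrating conditions. Here the pyrones are dilute and spend about 20 minutes at room temperature in aqueous methanol with only 0.1% of a weak acid. The hydroxyl at the end of the propyl chain has no stabilised carbocation to form. Methanol removal leaves a mostly aqueous solution, and freeze-drying is cold and removes the volatile acid, so the workup does not supply those conditions either.

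Ether formation is therefore negligible. You should record the two monomeric pyrones, at roughly 75% and 25% of the isolated pyrone mass.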